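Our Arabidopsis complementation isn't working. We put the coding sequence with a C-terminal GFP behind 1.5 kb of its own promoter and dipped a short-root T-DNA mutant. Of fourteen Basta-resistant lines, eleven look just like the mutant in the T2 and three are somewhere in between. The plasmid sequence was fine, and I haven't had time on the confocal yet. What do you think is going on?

My best bet is weak or misplaced expression, because 1.5 kb plus the coding sequence can miss elements in introns or flanking DNA. Next is GFP impairing the protein. Either could give three partial rescues.

Spend an hour on the confocal with those three and a few failures. Faint or misplaced signal suggests expression, while good signal in the right cells implicates the tag. Also measure individual roots on Basta-free plates and genotype them, since T2 segregation can make full rescue look intermediate.

I'd dip now with the genomic gene, including about 3 kb upstream and 1 kb downstream, both untagged and tagged. If only the untagged version rescues, move GFP to the N terminus or an internal loop. If neither does, check a second allele, as another mutation may be responsible.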